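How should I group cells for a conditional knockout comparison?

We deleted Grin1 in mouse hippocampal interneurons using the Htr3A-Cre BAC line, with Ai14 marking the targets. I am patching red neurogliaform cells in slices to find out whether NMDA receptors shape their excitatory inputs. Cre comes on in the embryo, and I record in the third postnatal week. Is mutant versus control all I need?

Best answer: Split the mutant cells by function first, because pooling can halve your effect. With this driver, expect only about a quarter to lack synaptic NMDA current and half to keep NMDA/AMPA ratios above 1, even at that age. Nkx2.1-Cre gives nearly complete loss with the same allele, so each driver needs calibrating. These estimates rest on limited evidence, so run a pilot.

In every cell, divide isolated peak NMDA current (+50 mV) by peak AMPA current (−70 mV). Cells below your lowest age- and lineage-matched control are affected. Use the others as within-slice controls.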